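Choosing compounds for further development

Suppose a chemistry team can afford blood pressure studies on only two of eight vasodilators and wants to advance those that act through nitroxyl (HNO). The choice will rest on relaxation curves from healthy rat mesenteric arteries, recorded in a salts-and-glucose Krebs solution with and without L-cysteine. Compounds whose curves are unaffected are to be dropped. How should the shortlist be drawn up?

This rule risks discarding the very compounds being sought. In chelator-free Krebs, a five-minute pretreatment with 3 mM cysteine does not inhibit even Angeli's salt, an established HNO donor, in these arteries. It does so when EDTA is present, or when the arteries come from diabetic rats.

Run the screen with EDTA, including Angeli's salt with and without cysteine as a matched control. Shortlist compounds whose potency or maximum falls, regarding them as supported but unproven HNO donors. Chelator-free negatives lacking their own control remain unclassified and should be retested before any is dropped.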